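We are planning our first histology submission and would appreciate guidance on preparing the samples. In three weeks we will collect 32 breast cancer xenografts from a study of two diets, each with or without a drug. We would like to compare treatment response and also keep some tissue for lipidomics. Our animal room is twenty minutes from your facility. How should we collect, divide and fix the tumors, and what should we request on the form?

Fix a complete central slice of each tumor for histology and snap-freeze tissue for lipidomics, doing both in the animal room so the journey doesn't matter.

1. Beforehand, label cryovials and formalin pots, and mark cassettes in pencil. With two people, allow about 10 to 15 minutes per mouse. Mix the four groups through the collection order, keeping feeding status and time since dosing consistent.
2. Remove each tumor promptly and trim away skin and fat, since mammary fat can overwhelm the tumor's lipid profile. Weigh it intact, halve it over a dish, photograph the cut faces, drain any fluid and reweigh.
3. From one half, freeze two or three 20 to 50 mg pieces of firm, viable tissue in liquid nitrogen, ideally within five minutes. Keep them free of formalin and OCT, carry them on dry ice and store at minus 80°C. Freeze a sample of each diet too.
4. From the other half, cut a 3 to 4 mm slice including both rim and center. Keep any necrosis, because it may be the treatment response. For tiny tumors, fix the whole half.
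5. Place it flat in a cassette in at least ten volumes of 10% neutral buffered formalin. Fix at room temperature for 24 to 48 hours, using the same duration throughout, then transfer to 70% ethanol. Avoid a Friday harvest unless someone can make that change.
6. Request paraffin embedding cut face down, one H&E and six unstained 4 micron sections on charged slides per tumor. Ask for scanning of whole sections and blinded scoring of viable and necrotic area, plus Ki-67 and cleaved caspase-3 in viable regions. If funds are tight, start with H&E and order the rest later.

If you are pairing fish oil with a lipid metabolism drug, particularly an ACOX1 inhibitor, also request pan-keratin (or a human-specific marker if your line lacks keratin). Fluid and necrosis may preserve tumor size as cancer cells die. In that case, plan to judge response by viable burden: the fraction of tissue area occupied by stained, non-necrotic cancer cells, multiplied by drained weight.

On the form, list coded sample IDs, cell line, mouse strain and fixation times. State that these are human tumors in mice, which affects antibody choice. If you want Oil Red O staining, freeze a separate piece in OCT, because paraffin processing removes the lipids.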